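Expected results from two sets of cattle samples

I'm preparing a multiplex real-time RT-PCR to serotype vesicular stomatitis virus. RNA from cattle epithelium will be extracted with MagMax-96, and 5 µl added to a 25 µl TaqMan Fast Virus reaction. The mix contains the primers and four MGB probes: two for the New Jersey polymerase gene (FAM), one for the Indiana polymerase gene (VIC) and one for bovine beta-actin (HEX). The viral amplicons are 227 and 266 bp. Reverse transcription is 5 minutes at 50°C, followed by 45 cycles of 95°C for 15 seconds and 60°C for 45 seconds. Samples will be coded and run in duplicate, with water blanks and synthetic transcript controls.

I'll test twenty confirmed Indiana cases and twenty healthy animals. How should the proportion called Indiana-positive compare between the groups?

An Indiana call depends on the instrument attributing fluorescence to the Indiana probe alone. Here that probe carries VIC, while the beta-actin probe carries HEX. Both emit at roughly 555 nm, and standard real-time instruments read them in the same channel. Their spectra are too similar for routine colour compensation to separate them, so actin amplification will register as Indiana signal.

This would matter little only if actin were rarely detected. In fact, bovine epithelium contains abundant beta-actin RNA, and the control is intended to amplify in every adequate sample. Healthy tissue should therefore give a convincing curve in the VIC/HEX channel. Infected tissue will give the combined actin and viral signal, perhaps crossing the threshold earlier when viral load is high, but variation in tissue input prevents a reliable distinction on that basis. The controls could conceal the problem, since water blanks will stay negative and synthetic viral transcripts without bovine RNA will behave as expected.

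A lesser concern is that 227 and 266 bp are fairly long amplicons for a fast protocol. However, five minutes of reverse transcription is normal for this mix, and 45 seconds of extension is ample. Any modest loss of efficiency would mainly affect samples near the detection limit, and would not remove the actin signal.

As designed, the proportion called Indiana-positive should be close to 100% in both groups, about twenty of twenty cases and twenty of twenty healthy animals, with the healthy positives being false. The actin probe should be relabelled with a well-separated dye supported by the instrument, such as Cy5, or run in a separate well. After confirming that healthy bovine RNA gives actin signal without VIC signal, the expected result becomes nearly all cases positive and no healthy animals positive.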